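Fixation is meant to hold proteins in place for staining. But fix bloodstream trypanosomes warm, and proteins beneath these parasites' dense coat can become undetectable, probably because the coat is cross-linked over them. Fix them cold, and the staining appears.

Now take cells displaying a protein that grasps the ends of chitin chains. They can ignore beads made of chitin until an enzyme nicks the surface, probably because ends were scarce or buried. Both methods register only what the binder can touch.

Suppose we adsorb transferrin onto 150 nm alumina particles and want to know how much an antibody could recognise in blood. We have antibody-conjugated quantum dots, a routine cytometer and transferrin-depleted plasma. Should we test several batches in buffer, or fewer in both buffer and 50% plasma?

Again, something may come between probe and site. Transferrin corresponds to the hidden protein or chain end, and loosely gathered plasma proteins to the covering. Buffer alone could make us much too optimistic. This time, though, we want the covering left on, because blood will supply it.

So use both media. On polystyrene and silica, depleted plasma leaves about 5–20% of the buffer signal, although the epitopes remain. Alumina needs testing. Concentrate the particles until scatter rises clear of the blank, with many in the beam at once, then keep that concentration and compare unwashed titration plateaus. If plasma lowers the signal, measure residual free transferrin. Then wash plasma-exposed particles before labelling in buffer, and read prelabelled ones in plasma. If binding alone is hindered, both should match buffer, excluding protein loss and quenching respectively.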